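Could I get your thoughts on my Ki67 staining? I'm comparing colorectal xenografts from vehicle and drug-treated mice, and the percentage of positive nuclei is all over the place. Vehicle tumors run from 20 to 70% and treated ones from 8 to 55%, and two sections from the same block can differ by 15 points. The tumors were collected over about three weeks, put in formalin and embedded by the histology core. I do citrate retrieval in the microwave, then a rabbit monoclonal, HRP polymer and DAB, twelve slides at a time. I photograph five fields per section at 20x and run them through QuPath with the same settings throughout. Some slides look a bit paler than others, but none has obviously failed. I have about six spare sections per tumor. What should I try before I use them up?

I suspect field sampling first, then uneven retrieval. Xenografts have proliferative rims and quiet or necrotic centers, so five fields can easily produce a 15 point swing. The first three checks cost no sections.

1. Scan your existing slides and count all viable tumor, excluding necrosis and stroma, or take 15 to 20 systematically spaced fields. If sections from the same block now agree, sampling was the problem.
2. Plot the scores by staining run and inspect the QuPath overlays. If pale slides score low, weak nuclei are falling below your fixed threshold. Check that negative nuclei are being detected too.
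3. Ask the core how long each tumor spent in formalin. Prolonged fixation can reduce Ki67 staining, though that would only explain differences between blocks.
4. If staining varies, switch to a pressure cooker, starting with citrate at pH 6 for three minutes at full pressure, or use the core's autostainer. Test on expendable tissue, then stain one section per tumor with timed DAB. If you need several runs, mix the groups and include the same control block in each.

Once repeat sections agree within about five points, and fixation is comparable, the remaining spread is probably biological. Analyze it blinded, with one value per mouse.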